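Can trimming DNA make a replication origin stronger? It can seem to. Strength is often read at one site on a peak of newly copied DNA, and a deletion pulls that site toward the summit. Whenever two measurements sample different parts of something, the difference between those parts passes for a change in the whole.

**Exercise**

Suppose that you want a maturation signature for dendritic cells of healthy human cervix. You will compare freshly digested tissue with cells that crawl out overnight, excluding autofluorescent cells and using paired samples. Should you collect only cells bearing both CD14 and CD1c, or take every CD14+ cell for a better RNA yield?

**Solution**

Crawling out, like the deletion, may shift what gets sampled, here from all CD14+ cells to the mobile ones. Genes peculiar to mobile cells would look induced. What must be matched this time is cell identity instead of distance.

Take the first option. In dermis, CD14+ emigrants can be almost entirely CD1c+ dendritic cells, with CD1c− macrophages left behind, so both samples need the CD14+CD1c+ gate. Reports on skin are mixed, and cervix needs its own check. Stain the digest, emigrants and digested leftover tissue, looking for CD1c− cells that stay put. Pilot the yield, and include CD1c-dim cells, since the marker can fade slightly in culture.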